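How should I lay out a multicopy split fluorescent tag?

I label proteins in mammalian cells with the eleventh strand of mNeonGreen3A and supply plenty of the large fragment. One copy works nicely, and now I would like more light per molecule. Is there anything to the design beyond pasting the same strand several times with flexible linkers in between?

Yes, the strand itself needs editing. Expect four unmodified copies to be barely brighter than one, probably because their hydrophobic residues cling together despite the linkers.

Delete the last three residues, an aspartate and two methionines, from each copy. Then make variants with one or two aspartates added to each shortened end, with and without a phenylalanine-to-tyrosine change at position 12. Keep your linkers.

Test these in repeated form on a folded protein, alongside the unmodified array, and normalize to a reference fluorophore from the same transcript. Not every edit helps, and a lone tag cannot tell you which will repeat well.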